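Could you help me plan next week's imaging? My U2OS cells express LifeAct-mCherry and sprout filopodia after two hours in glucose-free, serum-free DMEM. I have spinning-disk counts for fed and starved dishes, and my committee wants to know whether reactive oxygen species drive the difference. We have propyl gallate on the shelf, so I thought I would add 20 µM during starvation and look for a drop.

Make catalase your main test: starve cells with and without 60 µg/mL in the medium. Separately, give fed cells 0.2 mM H₂O₂ for two hours. Suppression by catalase plus induction by peroxide supports extracellular H₂O₂ as the signal.

Expect propyl gallate to raise your starved counts, which could make you wrongly dismiss ROS. It probably mimics superoxide dismutase, turning superoxide into more H₂O₂. If you include it, treat fed, starved, and catalase-treated starved dishes, matching the ethanol throughout. That mechanism is inferred, so check whether catalase cancels the rise.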